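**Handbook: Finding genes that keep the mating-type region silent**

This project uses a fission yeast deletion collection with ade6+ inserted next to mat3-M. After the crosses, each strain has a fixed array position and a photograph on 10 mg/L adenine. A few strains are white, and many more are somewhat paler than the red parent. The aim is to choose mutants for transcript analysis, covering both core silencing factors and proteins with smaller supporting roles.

A list made straight from the photographs risks being crowded with pink strains whose silencing is intact. With a pericentromeric reporter, colour and growth find severe defects similarly well, but middling growth without adenine is about four times as likely as middling colour to mark a known silencing gene. Unrelated changes in pigmentation are a possible, unproven reason. That evidence is narrow and concerns another locus, so this procedure includes a local check.

1. **Pin the entire collection in quadruplicate on PMG lacking adenine.** Supply the other required supplements so that growth depends on reporter expression. Make an adenine-supplemented copy to reveal poor general health.
2. **Include wild type, clr4Δ and a mutant known to be mild at this site.** A mutant's severity can differ between loci.
3. **Start with five days at 32°C.** Adjust the time until the mild control stands apart from wild type, so that partial defects are visible.
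4. **Assign four size classes.** Use 1 for strong growth, 2 for intermediate, 3 for just above wild type and 4 for wild type. Judging against the controls keeps plates comparable.
5. **Advance all of classes 1 and 2.** Demanding paleness could discard real hits, while setting aside slots for pinks is likely to dilute the list.
6. **Compare the readouts here.** In each class of each readout, divide known silencing genes by total strains to see whether growth keeps its advantage. Widen the list until known genes cease to appear, and make sure mild ones are present.
7. **Genotype hits and missed known genes by PCR.** Library strains sometimes retain the gene.
8. **Assay native silent-region transcripts by RT-qPCR.** Use twice wild type as a starting threshold. Retest negatives with ura4+ at the same position to expose effects peculiar to adenine.

Weak defects can escape this procedure, so absence from the list does not clear a gene.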